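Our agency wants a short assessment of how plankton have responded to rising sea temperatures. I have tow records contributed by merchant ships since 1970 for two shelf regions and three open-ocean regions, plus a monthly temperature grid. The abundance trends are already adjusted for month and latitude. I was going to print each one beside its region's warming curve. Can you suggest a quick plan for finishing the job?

Pairing those curves implies that the tows experienced their region's warming. Offshore, changing coverage can erase or reverse that warming despite your adjustments. Shelves may fare better, but the evidence is slim, so check all five regions.

Fit temperature = month effect + a × centered latitude + b × year to each region's complete grid, then to just the towed cells and months, grouped and weighted as for abundance. Compare the two b estimates with their uncertainty. Keep your figure where they agree. Elsewhere, label the plankton trend as describing sampled locations, without calling it a response to regional warming.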